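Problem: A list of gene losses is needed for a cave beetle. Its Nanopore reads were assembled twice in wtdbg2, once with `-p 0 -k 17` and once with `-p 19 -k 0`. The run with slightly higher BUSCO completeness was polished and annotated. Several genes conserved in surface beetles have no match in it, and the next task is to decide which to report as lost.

Search the other run first. Ordinary and homopolymer-compressed k-mers can recover different genes and break in different places, so the higher-scoring assembly may lack real genes. At equal polishing, compare complete BUSCO identifiers, since totals hide these differences, and align the drafts. If the weaker adds genes or joins, combine them with quickmerge, using the more complete draft as query. Keep the merge if completeness and contiguity exceed both equally polished inputs without appreciable extra duplication or implausible size. Then reannotate, and check remaining absences against the reads.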